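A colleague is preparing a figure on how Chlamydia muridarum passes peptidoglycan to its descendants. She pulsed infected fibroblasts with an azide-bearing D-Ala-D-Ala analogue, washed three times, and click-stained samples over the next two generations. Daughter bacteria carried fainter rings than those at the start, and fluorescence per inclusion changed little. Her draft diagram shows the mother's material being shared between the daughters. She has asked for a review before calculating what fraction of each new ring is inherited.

The calculation requires that fluorescent material was built during the pulse, and these images cannot establish that. Washed cultures can retain probe, free or in precursors, and keep incorporating it. A daughter's ring could be minutes old and still glow. Continuous rebuilding from that supply gives steady inclusion totals and fainter descendants, just as inheritance would, and a growth correction cannot separate the two.

She should test whether the label survives when incorporation stops.

1. Add 125 µM MP265 along with the probe to confirm that this reversible MreB inhibitor prevents labeling in her species. Neither a β-lactam nor D-cycloserine can substitute, since both let probe enter the wall.
2. Repeat the pulse and washes, then chase with MP265, vehicle, or excess unlabeled D-Ala-D-Ala. The last is only a comparison, because relabeling can continue despite competition.
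3. Collect coverslips at 0, 5, 15, 30, 45 and 60 minutes, then hourly. The early samples matter most, as a chlamydial ring can lose most of its label in about half an hour.
4. Release additional wells from MP265 at one hour, and fix after 30 and 60 minutes in probe-free medium. Rings that vanish and then reappear have drawn on a reservoir. Brighter recovery with D-cycloserine would strengthen the case.
5. Fit integrated, background-subtracted fluorescence per blocked inclusion to L(t) = A·exp(−kt) + C, and compare the half-life, ln(2)/k, with the generation time.
6. Use a bacterial counterstain and a viability assay to exclude lysis or detachment, then confirm with 75 µM A22, allowing for its greater toxicity.

If label disappears well within a generation and returns on release, daughter brightness cannot supply an inherited fraction. Recovery would leave open whether the probe was stored or recycled, and the rate would apply to arrested synthesis, which may itself change degradation. If label persists under a verified block, her diagram remains plausible.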